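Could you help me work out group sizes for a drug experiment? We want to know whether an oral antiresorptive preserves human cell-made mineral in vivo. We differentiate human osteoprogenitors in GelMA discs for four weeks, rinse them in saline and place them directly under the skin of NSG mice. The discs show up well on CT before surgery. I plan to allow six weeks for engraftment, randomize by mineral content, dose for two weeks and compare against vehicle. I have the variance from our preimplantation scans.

A quick power calculation from those scans would assume that there is still mineral to protect at week 6. Your discs receive no osteoinductive factor, so their mineral may be visible in weeks 1 to 3 and largely resorbed from about week 5. More mice cannot rescue a comparison between two empty groups.

Fix the schedule first. Randomize on a baseline scan, start dosing early, scan at weeks 1, 2 and 3, and finish by week 3. If you need established bone at week 6, add BMP-2 at implantation, and check the mineral's origin, because mouse cells may contribute.

The evidence for this timing is thin, so scan a few untreated implants weekly through week 5 with a fixed threshold and a hydroxyapatite phantom. Multiply mineralized volume by mean mineral density, then divide by each implant's baseline content to obtain retention. Choose an endpoint where mineral remains measurable, and confirm it by histology. Calculate group sizes from the variation in retention at that endpoint, treating the mouse as the experimental unit.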